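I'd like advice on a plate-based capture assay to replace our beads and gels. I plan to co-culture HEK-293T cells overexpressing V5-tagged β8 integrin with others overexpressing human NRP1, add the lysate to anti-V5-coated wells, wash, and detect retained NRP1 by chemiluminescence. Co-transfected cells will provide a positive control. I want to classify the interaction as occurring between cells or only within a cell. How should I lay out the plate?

Your wells will capture complexes from lysate just as beads do, so the choice of cells matters in the same way. Integrin-only cells bring down no detectable neighbouring NRP1, yet cells also expressing rat Nrp1 do bring it down. Your layout could therefore classify the pair as same-cell-only too soon. That behaviour is known from blots of this one pair, without quantification, so let your plate establish the signal size.

1. Prepare both integrin-only and integrin-plus-rat-Nrp1 cells. Transfect the human NRP1 neighbours separately. After 24 hours, trypsinize, mix each integrin population with neighbours and culture for 48 hours. This comparison is the essential addition.

2. Use a human-specific detection antibody. Check in the plate format that it recognizes human NRP1 and gives only background with lysate containing just the rat version. A well provides no band size to help identify its signal.

3. Include each integrin population mixed with empty-vector neighbours. Signal there comes from something other than the neighbours' transfected protein, possibly captured rat Nrp1.

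4. Lyse each integrin population and the neighbours separately, combine the lysates and incubate them exactly like the samples. Signal there, with clean empty-vector wells, means that the proteins can associate after lysis.

5. Measure captured integrin in parallel wells and divide each background-corrected NRP1 reading by it, staying within the linear range.

If the integrin-only mix gives a signal absent from its own controls, keep your simpler layout. If either control is comparable to the co-culture with rat Nrp1, do not call the interaction intercellular, since the simple negative may be right. If both mixes stay at background, report no intercellular complex detected under these conditions. If only the rat Nrp1 co-culture is positive, report evidence for a complex between cells that depends on Nrp1 in the integrin cells, and say that transfer of protein or plasmid has not been ruled out.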